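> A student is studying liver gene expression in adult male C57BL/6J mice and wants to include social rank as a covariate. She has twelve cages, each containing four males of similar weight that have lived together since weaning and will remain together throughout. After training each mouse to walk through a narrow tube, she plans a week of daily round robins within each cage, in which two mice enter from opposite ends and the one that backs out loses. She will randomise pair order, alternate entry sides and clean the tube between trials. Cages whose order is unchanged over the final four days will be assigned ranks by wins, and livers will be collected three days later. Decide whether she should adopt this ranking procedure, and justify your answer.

The tube test gives a meaningful rank when the animals have an established relationship, are physically comparable and are willing to walk through the tube. It is known to work well in small, stable groups of adult male C57BL/6 mice, which is just what this student has. The question is whether any detail of her study breaks those conditions.

Body size could turn the contest into a measure of pushing strength, but the cage mates are of similar weight. Fear of the apparatus could cause retreats, but each mouse is trained beforehand. Side preference, fatigue and lingering odour are addressed by alternating entry, randomising pairs and cleaning.

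Repeated contests can themselves create winners and losers, which would be a serious concern among strangers or singly housed animals. These males have lived together since weaning, so the trials are much more likely to reveal an existing order, even if they reinforce it somewhat. Requiring four unchanged days also makes a chance ordering unlikely. Some cages may fail that criterion, which would reduce the sample without invalidating the ranks in the rest.

The liver endpoint raises the possibility that testing alters gene expression. However, every mouse undergoes the same number of brief contests, and three days should allow acute handling responses to subside. Lasting differences associated with social position are what the covariate is intended to capture. Rank could shift during that interval, but the groups stay intact and have already shown stability, so there is little reason to expect much change. Finally, tube rank need not match every measure of aggression or territorial behaviour, but a covariate requires a repeatable index of standing within the cage, and this procedure supplies one.

None of these objections holds up strongly enough against the stated design to justify extra work. It is very likely to give usable ranks in the cages that meet her criterion, and she should adopt the procedure as planned.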